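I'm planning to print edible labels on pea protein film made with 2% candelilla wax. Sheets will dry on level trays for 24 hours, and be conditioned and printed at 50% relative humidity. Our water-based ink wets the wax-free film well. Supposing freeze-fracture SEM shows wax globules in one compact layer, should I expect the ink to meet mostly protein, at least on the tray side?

Changing humidity is the usual worry in printing on protein, but you are holding it constant. I would think harder about predicting what a surface is made of from the look of a broken edge. An image formed from bumps and hollows need not distinguish neighbouring substances, and finding an ingredient inside a sheet doesn't tell you how much went elsewhere.

Your globules would prove only that some wax stayed in. You might take both faces for protein, and then blame the ink if it beads.

With drying this slow, wax can collect at both faces while the fracture shows no layers, probably because the zones differ little in relief. The tray side is no refuge: its layer can be the thicker one, although wax rises in the standing emulsion. The evidence is limited, so test before choosing a side.

Cast a sheet with Sudan III added to the wax before emulsifying. Look for coloured bands at both edges of a cross-section, using differential interference contrast at about 200× and a wax-free control. Then survey each face by SEM at 1000–2500× for crusts or coated particles, covering several fields. If you find bands, be prepared for poorer, possibly patchy wetting, and try the ink on each side.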